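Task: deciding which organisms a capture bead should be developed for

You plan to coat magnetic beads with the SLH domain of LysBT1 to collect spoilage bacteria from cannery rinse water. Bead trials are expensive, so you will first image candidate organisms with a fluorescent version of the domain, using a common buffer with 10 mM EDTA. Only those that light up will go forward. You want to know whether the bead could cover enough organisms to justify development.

Labeling by this domain can depend on whether EDTA is present. Untreated Geobacillus stearothermophilus, a familiar canning spoiler, takes the label, as does E. coli BL21(DE3). In 10 mM EDTA neither does. The proposed screen could therefore make you abandon a useful target. The loss is not universal, since Bacillus cereus stays labeled, and your own isolates have to be checked individually.

The remedy is to give every candidate an untreated sample before drawing up the shortlist.

1. Wash exponential-phase cells and prepare two equal suspensions per organism, including Gram-negatives and other long shots.
2. Hold both for one hour at 37°C with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4. Include 10 mM EDTA in one only.
3. After two washes, image intact cells at a fixed exposure. Confirm that the native host labels and that the tag alone does not.
4. Classify each organism. It shows EDTA-sensitive binding if only the plain suspension labels, treatment-dependent binding if only the EDTA suspension labels, binding in either condition if both label, and no detectable binding if neither does.
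5. Before claiming specificity for an unexpected target, repeat with 0.16 µM R240A probe, a binding-site mutant that does not label the host. If the signal disappears, that supports attachment through the site. If it remains, flag the attachment as possibly nonspecific.

Do not read EDTA sensitivity as evidence of what the bead would grip. The chelator may shed lipopolysaccharide or S-layer glycans from the cell, or it may tie up divalent cations that attachment needs, perhaps as nonspecific bridges. The explanation is still undecided, and the shortlist does not depend on it.

Restain without EDTA any organism already rejected on treated cells alone. Then advance those that label in either condition, and run each bead trial in a buffer in which that organism labeled.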